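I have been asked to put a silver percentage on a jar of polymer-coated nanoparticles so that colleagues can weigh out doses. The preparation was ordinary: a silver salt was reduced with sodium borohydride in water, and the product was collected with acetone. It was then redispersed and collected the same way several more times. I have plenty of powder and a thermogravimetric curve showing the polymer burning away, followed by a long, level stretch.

What could be left in that pan besides metal? The spent reductant is sodium borate, which dissolves poorly once acetone is added, so it may have followed the particles through every cycle. Heat only dehydrates it. The level stretch therefore gives me a ceiling, and doses based on it could run low.

The label should come from a direct assay. I will dissolve a weighed sample in nitric acid, measure silver by plasma emission, and tell colleagues to divide their target silver mass by that fraction. If it matches the residue, good. If it is lower, I will request boron and sodium measurements.

I also want a copper-source diffraction scan over 5–90° 2θ, looking for borate below 38°. Should tincalconite appear, Rietveld fractions for silver (S) and tincalconite (T) turn residue fraction R into a rough silver fraction, R × S / (S + 0.69T). The 0.69 allows for lost water. Amorphous salt would escape this check, and too little is known to borrow another batch's correction.

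Any further cleaning will use water alone, followed by a fresh assay.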